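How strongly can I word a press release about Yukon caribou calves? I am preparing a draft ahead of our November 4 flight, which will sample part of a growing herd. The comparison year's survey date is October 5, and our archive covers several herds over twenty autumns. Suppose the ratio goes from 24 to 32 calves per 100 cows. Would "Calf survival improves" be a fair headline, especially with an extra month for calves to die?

Find out how much of that eight-calf gain a 30-day difference in dates could explain before choosing a headline. In Newfoundland woodland caribou during population growth, surveys a month later in autumn record about 10 more calves per 100 cows, averaged across herds and years. The effect is slight or absent during their later decline. Yukon herds may or may not follow suit, but an effect that size would cover your entire gain.

Ask your biologist to regress the archived ratios on day of year, including a herd term and a linear trend across years. Periods of growth and decline need separate fits, and yours is the growth fit.

Next, multiply the lower and upper 95% confidence limits of the daily slope by 30. If either product could explain the gain, you have not established an improvement. An upper limit of just 0.27 calves per 100 cows per day would be enough, before allowing for any sampling error. This applies even when the slope is not statistically significant.

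For figures on a common date, pick a day within the sampled range, such as October 20, and use:

adjusted ratio = observed ratio − daily slope × (survey day − reference day)

I would not count on adjustment alone to make the numbers more accurate. Recalculate the difference with each confidence limit, then allow for the sampling error of both flights.

If the archive proves unusable, a rough starting point is to imagine 60 days adding 3 calves per 100 cows, and then about 20. Your gap would contribute 1.5 to 10, which again could cover the gain.

Request matching dates for future flights. For now, headline the draft "Autumn caribou survey completed," give both dates beside the ratios, and say that a change has not been established. Announce improvement only if the gain exceeds what timing and sampling error together could produce.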